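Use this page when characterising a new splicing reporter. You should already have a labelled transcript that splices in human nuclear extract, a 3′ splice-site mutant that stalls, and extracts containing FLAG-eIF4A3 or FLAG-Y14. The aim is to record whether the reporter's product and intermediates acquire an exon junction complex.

A quick eIF4A3 pulldown in mild buffer can count recruitment to the spliceosome as deposition on RNA.

1. Make controls by shortening both constructs' first exons to about 15 nucleotides, which removes the deposition site.
2. Splice for about two hours with bait or tag alone present, because subunits barely exchange later.
3. Immunoprecipitate half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate as a reference.
4. **Bind and wash the remainder with 1% Empigen BB added, without crosslinking.** This dislodges recruited eIF4A3. Clamped eIF4A3–MAGOH–Y14 stays intact, so Y14 works despite binding RNA indirectly.
5. After proteinase K treatment and extraction, run the RNA beside 12% input. Normalise each species as 0.12 × (pulldown − tag-only)/input.
6. Record deposition when both baits retain the RNA in Empigen. The short stalled control should appear only with eIF4A3 in mild buffer, confirming that the detergent discriminates.

Compare yields between halves, because the supporting evidence is qualitative and comes from one substrate family.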